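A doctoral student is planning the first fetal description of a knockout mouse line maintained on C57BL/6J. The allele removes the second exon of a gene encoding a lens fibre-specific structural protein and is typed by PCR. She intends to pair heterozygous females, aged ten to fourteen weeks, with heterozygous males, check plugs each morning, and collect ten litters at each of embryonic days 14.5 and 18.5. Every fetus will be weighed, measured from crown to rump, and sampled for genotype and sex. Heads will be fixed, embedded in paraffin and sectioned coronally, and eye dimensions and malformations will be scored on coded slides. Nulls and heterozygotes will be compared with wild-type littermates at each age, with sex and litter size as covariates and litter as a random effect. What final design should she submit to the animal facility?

Scoring fetal malformations is simplest when normal animals almost never show them, and that cannot be assumed for C57BL/6J eyes. The strain spontaneously produces small or absent eyes and incomplete separation of lens from cornea, at a variable frequency of perhaps several percent, mostly in females and on the right. These are just the defects that would be tempting to attribute to a lens gene.

Ten litters should provide about 70 to 80 fetuses per age, including 18 to 20 nulls and as many wild types. Three affected nulls against no affected wild types could therefore arise by chance, and a few tiny eyes could drag down a group mean. Littermate controls, coded slides and adjustment for sex protect against bias, but cannot prevent such a cluster. Loss of a fibre structural protein would more probably affect the fibres of both lenses, so averaging the eyes or calling a fetus simply abnormal would discard a useful distinction.

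Other concerns carry less weight. Paraffin processing can shatter adult lenses, but fetal lenses are softer, and coding keeps artefacts from being read selectively. Variation in conception time is largely absorbed by comparisons within litters. The phenotype may emerge only after birth, but primary fibres have formed by day 14.5 and secondary fibres are accumulating by day 18.5, so normal findings would still be informative.

She should submit the crosses, ages, litter numbers and model as proposed, with a scoring rule added to the protocol. Right and left eyes should be recorded separately, with orientation preserved through embedding, and small eyes, absent eyes and persistent lens stalks tabulated by side, sex and genotype, apart from fibre defects. All fetuses should stay in the analysis, but sporadic, mainly right-sided defects should be treated as probable strain background unless they clearly exceed the littermate frequency.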